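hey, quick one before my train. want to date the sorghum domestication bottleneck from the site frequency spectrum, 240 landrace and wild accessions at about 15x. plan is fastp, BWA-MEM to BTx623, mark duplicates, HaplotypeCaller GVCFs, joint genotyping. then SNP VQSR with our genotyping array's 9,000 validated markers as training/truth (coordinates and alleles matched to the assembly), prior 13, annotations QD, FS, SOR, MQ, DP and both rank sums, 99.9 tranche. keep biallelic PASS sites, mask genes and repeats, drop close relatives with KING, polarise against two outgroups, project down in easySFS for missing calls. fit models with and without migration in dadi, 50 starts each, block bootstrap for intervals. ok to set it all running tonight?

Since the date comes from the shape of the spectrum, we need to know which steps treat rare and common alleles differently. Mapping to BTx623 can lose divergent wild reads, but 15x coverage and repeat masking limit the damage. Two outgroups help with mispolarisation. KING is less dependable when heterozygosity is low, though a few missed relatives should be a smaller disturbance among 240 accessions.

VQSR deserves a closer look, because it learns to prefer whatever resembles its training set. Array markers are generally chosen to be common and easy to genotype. But does easy to genotype on an array mean well called in our reads? A probe can work at a site where short reads map ambiguously or come mostly from one strand. VQSR takes its annotations from our callset, so any such markers become examples of what a good SNP looks like, however carefully they were validated.

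They also set the threshold. With 9,000 truth sites, the 99.9 tranche can reject only about the worst nine. A few percent of poorly called markers would be hundreds, enough to drag the cutoff down among the artefacts. We do not yet know how many we have, but it takes very few to risk passing false SNPs genome-wide. Those would not follow the true frequency distribution, so they could shift the fitted date even after repeat masking. Adding good markers would leave the bad ones in the truth set, and tightening the tranche would leave them in training.

Start everything through joint genotyping tonight, but clean the resource before recalibration. We should pull the marker records from our raw calls, remove any with QD < 2, FS > 60, MQ < 40 or SOR > 3, and supply the remainder as both training and truth, applying the model to the full raw callset. Separately, since sorghum accessions are largely inbred, we should sample one allele from each before projecting.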